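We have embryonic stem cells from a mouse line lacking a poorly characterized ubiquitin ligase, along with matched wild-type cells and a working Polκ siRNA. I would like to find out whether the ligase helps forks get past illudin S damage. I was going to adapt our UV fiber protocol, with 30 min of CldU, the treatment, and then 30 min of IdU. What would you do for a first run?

Add a delayed IdU arm, because your UV timing could hide a defect. In one human fibroblast line, PCNA-K164R cells show little shortening just after illudin S, yet significant shortening 3 h after washout. Mouse stem cells may differ.

After CldU, treat wild-type and Polκ-depleted cells with vehicle or 50 ng/ml drug for 1 h. Start IdU 0 or 3 h after washout, and measure the colors even when separated. Unless drug-dependent shortening distinguishes the two clearly and equally at both times, test your knockout with the wait, accepting a negative only if Polκ-depleted tracks shorten.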